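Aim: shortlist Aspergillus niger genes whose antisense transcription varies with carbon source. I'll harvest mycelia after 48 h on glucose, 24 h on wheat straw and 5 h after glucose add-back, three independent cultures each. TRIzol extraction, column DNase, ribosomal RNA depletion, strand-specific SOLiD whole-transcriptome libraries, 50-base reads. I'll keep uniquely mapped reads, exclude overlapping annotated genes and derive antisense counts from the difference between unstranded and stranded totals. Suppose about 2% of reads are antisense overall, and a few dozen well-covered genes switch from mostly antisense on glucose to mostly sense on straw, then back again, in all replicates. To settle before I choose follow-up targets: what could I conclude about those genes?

Strand misassignment is the first possibility to weigh, because a little leakage from an abundant sense transcript can look like antisense RNA. SOLiD whole-transcriptome libraries fix orientation by ligating adaptors to RNA before reverse transcription, which keeps such errors low. Even if the entire 2% were leakage, it would give a small antisense fraction that tracked sense abundance. It could not make well-covered genes mostly antisense in one condition and mostly sense in another across all replicates. Residual genomic DNA is similarly unconvincing, since it would contribute to both strands about equally and has been treated with DNase.

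Deriving antisense by subtraction is valid provided that both totals use the same alignments, gene boundaries and ambiguity rules. Excluding overlapping genes removes the main source of discrepancy. An unannotated extension of a neighbouring transcript could still supply the reads at some loci, but that would be real antisense RNA, and coverage plots should reveal its origin.

The remaining question is which strand moves. A gene with steady antisense RNA can switch its majority strand simply because sense expression rises sharply on straw and falls with glucose. Strong induction is common on straw, so this could apply to some candidates, and the existing counts can identify them.

These genes can be taken to produce real antisense RNA, with a sense-to-antisense balance that changes reproducibly and reversibly with the carbon regime. They make a sound shortlist. Priority should go to those whose normalised antisense counts themselves fall on straw and recover after glucose add-back, with strand-specific RT-PCR and transcript end mapping as the follow-up. The pattern does not yet show that the antisense RNA regulates its sense partner, or whether its abundance changes through synthesis or decay.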